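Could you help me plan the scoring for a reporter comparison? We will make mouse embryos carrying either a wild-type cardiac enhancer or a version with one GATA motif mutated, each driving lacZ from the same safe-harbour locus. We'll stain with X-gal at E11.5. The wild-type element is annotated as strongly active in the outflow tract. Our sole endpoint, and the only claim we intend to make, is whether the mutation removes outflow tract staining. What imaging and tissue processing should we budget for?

Budget for ordinary whole-mount imaging, with the outflow tract scored blind to construct. That structure can be seen directly at E11.5.

I would ask for more if you meant to describe either construct as restricted to the heart. Some enhancers with that annotation are active in liver as well, an observation that so far depends on expert eyes and unquantified views of individual embryos. Calling the liver negative therefore takes a deliberate rescore, with a few controlled sections to check it. But your only claim concerns outflow tract staining, and its presence or loss reads the same whether or not the liver is blue.

Here is how I would proceed.

1. Define present, reduced and absent staining before collecting anything, so that the results can't shift your thresholds.
2. Collect several independent embryos per construct and match their developmental stages, because the outflow tract changes quickly at this age.
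3. Genotype for correct integration, and compare embryos with similar transgene copy number. Keep correctly targeted embryos in the analysis even if they have no stain. This matters most, since discarding them could remove the very effect you're testing.
4. Fix and stain both groups identically, in shared batches. Include nontransgenic littermates to show background, and use the wild-type reporters to confirm that staining worked.
5. Photograph each heart from the front and both sides with constant lighting and exposure.
6. Have a colleague score coded images, then report the number in each category out of all eligible embryos for each construct.

If wild-type outflow tracts stain reproducibly and mutant ones consistently don't, conclude that the motif is required for detectable reporter activity there at E11.5. If the mutants still stain, report that the mutation doesn't abolish it. Go ahead with whole mounts, and leave liver histology out of the budget.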